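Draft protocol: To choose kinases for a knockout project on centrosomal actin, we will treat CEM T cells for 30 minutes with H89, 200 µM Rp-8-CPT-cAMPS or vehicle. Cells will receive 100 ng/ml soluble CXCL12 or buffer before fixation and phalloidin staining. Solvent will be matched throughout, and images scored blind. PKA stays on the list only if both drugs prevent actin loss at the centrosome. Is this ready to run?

Comments: Solvent effects on actin are the obvious concern, but matching the solvent covers them. Less secure is the veto given to an inhibitor that competes with a cellular messenger and is tested at just one stimulus strength.

Such an inhibitor holds its target only while its rival is scarce enough. If stimulation makes more of the rival, a dose that suffices at rest can fall short just when it is needed.

The Rp compound's rival is cAMP, whereas H89 competes with ATP. Although CXCL12 signals through Gi, it rapidly raises cAMP in CEM cells, at least partly through calcium. At 100 ng/ml the antagonist fails to preserve centrosomal actin, probably because it is outcompeted. You would put H89's effect down to other kinases and wrongly strike PKA from the list.

The antagonist does work with a fourfold weaker stimulus, so revise the draft before running it.

1. Hold the antagonist at 200 µM and titrate CXCL12 downward, including 25 ng/ml. Choose a dose at which vehicle-treated cells still clearly lose actin.
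2. Compare each treatment with its own buffer control.
3. Use a PKA biosensor to check that activation precedes the response, and whether it escapes the antagonist at 100 ng/ml.
4. Add cell-permeant Ht31 (20 µM, one hour), which displaces anchored PKA without competing with cAMP, alongside its inactive control.
5. Keep PKA listed while these tests are pending, and report both CXCL12 doses.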